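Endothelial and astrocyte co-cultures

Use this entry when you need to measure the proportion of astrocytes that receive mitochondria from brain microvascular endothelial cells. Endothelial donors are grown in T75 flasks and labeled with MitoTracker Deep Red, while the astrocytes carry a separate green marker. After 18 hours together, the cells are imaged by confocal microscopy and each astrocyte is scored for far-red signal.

The usual practice is to stain, rinse and mix on one day, but freshly labeled donors shed dye that colors the astrocytes' own mitochondria and imitates transfer. Begin a day early.

1. Label attached donors with 100 nM dye for 20 minutes at 37°C to load their mitochondria.
2. Rinse with PBS, then five times with 10 mL medium, to remove external dye.
3. **Leave them in 12 mL dye-free medium at least overnight, ideally 24 hours.** This lets out internal dye that rinsing misses. Use the same interval every time.
4. Rinse, harvest and wash the pellet twice, so that released dye stays behind. Mix with astrocytes 1:1.
5. Always run parallel 18-hour wells with stained or unstained donors in 0.4 µm inserts. Extra astrocyte signal beneath stained donors indicates continuing leakage.
6. For new cells, compare rests of 1, 6, 16 and 24 hours, because few cell types have been tested. Choose one with negligible background and bright donors.
7. Score discrete internal organelles and verify key results with a mitochondrial fluorescent protein, because dye may also pass through contacts.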